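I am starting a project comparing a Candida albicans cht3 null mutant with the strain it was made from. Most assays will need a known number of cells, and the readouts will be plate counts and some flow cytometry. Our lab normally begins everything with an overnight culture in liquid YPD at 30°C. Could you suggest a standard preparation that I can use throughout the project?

Base your routine on Winge agar, because this mutant's ability to separate depends on how it is grown. Liquid YPD gives chains at both 30°C and 37°C, even in stationary phase. If particles average m cells, colony and event counts run about m-fold low, and fluorescence per event runs high.

1. Prepare plates with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).
2. Grow mutant and parent on them for 24 hours at 30°C.
3. Restreak on new plates and incubate for 14 hours at 30°C.
4. Lift the cells directly into PBS, wash and resuspend. Leave out all liquid culture, including liquid Winge.
5. Score a few hundred particles per strain for m, which is cell bodies divided by particles. Include a YPD-grown mutant as a clustered reference.

Expect both plate-grown strains to be mainly single or budding cells, but keep step 5, as the method rests on little evidence. On the cytometer, check that their singlet fractions agree. Return to YPD broth when you want to show the separation defect itself.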